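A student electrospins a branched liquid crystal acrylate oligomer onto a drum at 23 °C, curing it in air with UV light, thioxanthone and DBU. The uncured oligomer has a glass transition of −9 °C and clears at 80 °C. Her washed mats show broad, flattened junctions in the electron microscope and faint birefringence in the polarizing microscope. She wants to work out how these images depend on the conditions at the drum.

Each image records what survived until gelation. Let g be the time needed to gel, f the characteristic time for fusion and r the time for orientational relaxation. In a simple model, merging grows with g/f, and the retained fraction of alignment is approximately exp(−g/r). Material that never gels is lost in the wash.

Heating shortens f and r, which by itself argues for a cool drum. However, it also shortens g. If g falls by the larger factor, both ratios shrink, and shape and alignment improve together.

Generic activation energies cannot settle this contest, because g depends on end-group mobility and oxygen inhibition as well as propagation. Warmth probably helps with all three.

She should therefore aim for rapid gelation, starting with the drum surface near 50 °C, below the clearing point, and the chamber near 26 °C. The mechanism is inferred and the optimum unknown. Since g is hard to measure while spinning, she should make matched heated and unheated mats, wash them in dichloromethane and repeat both kinds of microscopy.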